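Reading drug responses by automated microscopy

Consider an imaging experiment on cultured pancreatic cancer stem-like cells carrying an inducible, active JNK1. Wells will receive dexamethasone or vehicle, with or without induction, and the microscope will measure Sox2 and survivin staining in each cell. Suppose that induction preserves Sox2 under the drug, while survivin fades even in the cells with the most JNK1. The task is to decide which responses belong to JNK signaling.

Imaging thousands of cells makes the comparison precise, but every cell tests the same isoform. Dexamethasone suppresses the JNK family, whose members divide the work in these cultures. Sox2 depends mainly on JNK1, and survivin mainly on JNK2. The Sox2 rescue is therefore valid, while the fading survivin is no reason to exclude JNK.

The essential step is to deplete the isoforms separately. Transfect parallel, uninduced wells with JNK1 siRNA, JNK2 siRNA or nontargeting siRNA. Image both outputs, and immunoblot matching wells for the outputs and both kinases. Expect Sox2 to fall mainly with JNK1 loss and survivin with JNK2 loss.

To connect this to the drug, silence the glucocorticoid receptor and the phosphatase MKP-1 individually, with and without dexamethasone. Also give two different JNK inhibitors, each alone. Either upstream knockdown weakens the survivin decline, and JNK inhibition reproduces it.

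Needing JNK2 does not prove that survivin responds to dexamethasone through it, since MKP-1 also acts on ERK and p38. Keep survivin as a candidate JNK target, and try active JNK2 during treatment on the next plate.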